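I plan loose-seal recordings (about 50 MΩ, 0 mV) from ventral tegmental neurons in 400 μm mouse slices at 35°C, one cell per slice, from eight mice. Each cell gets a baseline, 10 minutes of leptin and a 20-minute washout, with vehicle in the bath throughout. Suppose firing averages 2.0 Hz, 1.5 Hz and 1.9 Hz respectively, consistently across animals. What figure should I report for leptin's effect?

I see a fall of 0.5 Hz followed by nearly complete recovery, and I want to check whether anything besides leptin could produce that shape.

The pipette presses on the membrane for over half an hour while the warm slice ages, and either could alter firing. A loose seal leaves the cytoplasm intact, though, and little current should flow at 0 mV if the offset is properly zeroed. To explain the result, drift would have to lower firing by a quarter and then reverse during washout, consistently across mice. The lasting change is only 0.1 Hz. Even if all of that is linear drift, the expected rate at the end of leptin is about 1.97 Hz, which gives a 24% reduction instead of 25%.

The vehicle could affect excitability, but it is present in every period, so it can't by itself create a reversible dip. Tubing and reservoirs can adsorb some leptin, and the protein penetrates a thick slice slowly. Those losses would tend to weaken the response, so they mean only that I should describe the concentration as the nominal bath value. Using one cell per slice avoids carryover from earlier applications.

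I would report that leptin reversibly reduced firing by 25%, or 0.5 Hz, from 2.0 to 1.5 Hz, with recovery to 1.9 Hz (95% of baseline) after washout. Using the average of baseline and washout as the reference gives about 23%, so the conclusion hardly depends on that choice.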